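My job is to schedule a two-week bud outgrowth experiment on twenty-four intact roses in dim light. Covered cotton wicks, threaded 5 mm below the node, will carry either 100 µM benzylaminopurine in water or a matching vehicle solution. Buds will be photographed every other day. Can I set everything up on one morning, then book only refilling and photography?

Dim light might seem likely to keep every bud dormant, but this cytokinin releases rose buds in low light at 50–500 µM, which includes my dose.

The schedule does assume that wet fibers will keep delivering for a fortnight. They can accumulate solid when a concentrated solution loses water along them. That is probably why sugar at 300 mM or more crystallizes on protected wicks, risking a false negative and calling for an immersed leaf rachis, recut after a week.

But such a crust needs plenty of dissolved material. My feed is three thousand times more dilute in molar terms, has no sugar in it, and is known to work by wick. I'll thread all twenty-four plants in one morning, assign twelve to each treatment at random, and book just the refills and photographs.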